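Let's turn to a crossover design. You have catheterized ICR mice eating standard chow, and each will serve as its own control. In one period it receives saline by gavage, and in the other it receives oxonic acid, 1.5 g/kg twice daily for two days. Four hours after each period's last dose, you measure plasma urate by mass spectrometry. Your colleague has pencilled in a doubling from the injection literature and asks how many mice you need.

Before you calculate anything, cross out that doubling. With this oral regimen, your starting expectation is a ratio near one, apparently because some uricase keeps working. Pairing and a good instrument improve precision, but they cannot enlarge the biological response. You may borrow an effect size when species, strain, route, dose, duration, dietary purines and sampling time all match.

So first, decide how you will get a rise. You could give 1.5 g/kg inosine with every dose. That gets you to something like 120 micromolar, which in a person would be low normal. Or you could try potassium oxonate by itself, 250 mg/kg orally each day for a week. That can work in Kunming mice, although the magnitude and timing are uncertain. You would have to look for kidney injury, which could carry into your next period.

Second, and this matters most, do a pilot. We have little evidence, and it differs across laboratories. Test saline and inhibitor, and if you use inosine, test it both alone and combined. Draw blood around hours one, two, four and eight, so you can tell a missed peak from no response. Verify your washout too, since urate takes one to three days to drift back.

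Third, look after the assay. Your lowest standards must cover the saline and inhibitor-only samples. Try 300 micromolar at the top for the combination, remembering that one microgram per milliliter is 5.95 micromolar, and adjust afterward. Put plasma straight into ice-cold five percent perchloric acid and run it within a day. Make stock fresh at half a milligram per milliliter, because alkaline stock ten times stronger can crystallize in prolonged cold storage.

Finally, judge urate's effects by comparing the combination against the inhibitor, using inosine alone to expose the precursor's own actions. And if your question concerns an organ, measure urate there. It may not follow plasma.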